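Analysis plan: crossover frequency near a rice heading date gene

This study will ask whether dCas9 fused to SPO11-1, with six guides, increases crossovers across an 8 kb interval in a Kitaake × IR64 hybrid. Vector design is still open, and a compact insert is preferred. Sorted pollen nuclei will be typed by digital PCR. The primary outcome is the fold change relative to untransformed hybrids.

Only intron-containing genomic fusions that restore fertility to spo11-1 null plants, against dCas9-only controls, will enter the analysis. The shorter cDNA fusion is unlikely to function.

Every run will include pooled parental pollen, because false recombinants may equal true ones in number. Using recombinants per genotyped nucleus, we will report (test − pool)/(control − pool) alongside the unadjusted ratio, which understates stimulation. Confidence intervals will incorporate all three counts.

Since support for stimulation is limited and inconsistent across laboratories, any increase must recur in heterozygous progeny compared with siblings carrying the fusion without guides.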